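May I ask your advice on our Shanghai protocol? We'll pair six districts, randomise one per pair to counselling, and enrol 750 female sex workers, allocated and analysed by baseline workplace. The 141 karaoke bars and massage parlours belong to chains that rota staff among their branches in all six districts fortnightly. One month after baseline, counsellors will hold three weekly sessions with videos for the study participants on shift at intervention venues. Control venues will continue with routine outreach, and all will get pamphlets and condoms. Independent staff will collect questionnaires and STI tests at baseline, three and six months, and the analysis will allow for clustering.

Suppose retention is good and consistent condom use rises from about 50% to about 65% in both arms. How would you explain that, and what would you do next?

Consider one woman enrolled at a control venue. Her allocation is fixed that day, but her workplace changes fortnightly. By the first session she has been through about two rotations and may be in any of the six districts. If she is on shift at an intervention venue, she is counselled as a study participant. Meanwhile, a woman allocated to counselling may be working in a control district. Another rotation falls during or around the three sessions, so many receive only part of the course.

Occasional movement would merely dilute the comparison, but here movement is scheduled and precedes delivery. With thorough mixing, women in either arm would have roughly a one-in-two chance of being at an intervention venue for each session. At follow-up, their baseline labels would say almost nothing about counselling received, and allowing for clustering cannot restore that contrast.

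Each woman also receives condoms, pamphlets and repeated questioning, which could raise actual or reported use by 15 points without any counselling effect. STI results could support a real change, but could not identify its cause.

The parallel rise is therefore best explained by both arms having received much the same mixture of interventions, and it would not show that counselling failed. Rotas and attendance records should be used to confirm exposure by arm, with any attendance-based comparison treated as observational. Before enrolment, the protocol should be changed to randomise whole chains, if there are enough and they do not share staff. Otherwise, women should be randomised individually, with counselling following them wherever they work, accepting some spillover between colleagues.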